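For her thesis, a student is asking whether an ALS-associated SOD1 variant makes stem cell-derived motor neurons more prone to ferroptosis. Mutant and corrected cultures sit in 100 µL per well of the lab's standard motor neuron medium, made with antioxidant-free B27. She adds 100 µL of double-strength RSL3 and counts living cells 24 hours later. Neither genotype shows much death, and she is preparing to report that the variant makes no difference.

The usual approach is to swap the B27 and leave everything else alone, but standard recipes often contain β-mercaptoethanol (BME), which can keep RSL3-sensitive neurons alive.

**1. RSL3 inhibits GPX4 directly, so why should a thiol matter?**

Acting downstream of cysteine supply does not guarantee escape from thiol protection. The mechanism is unsettled, but if BME shields both genotypes, a real difference could disappear. She should read her full recipe first.

**2. If it lists 0.1 mM BME, is leaving that out of the drug solution enough?**

No, because mixing equal volumes leaves 0.05 mM. She must also replace the medium in the wells with a BME-free version and verify that vehicle-treated neurons tolerate the change.

**3. How should she compare the genotypes?**

Protection is not seen in every lab, so she should test each genotype in both media, using twofold RSL3 steps from about 2 µM to below 1 nM for 24 hours. After normalizing to matching vehicle wells and blanks, she should compare the BME-free EC50s and confirm rescue with 1 µM liproxstatin-1.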